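A component supplied far beyond its natural level can obscure regulation and differences, plausibly by outnumbering whatever normally controls it.

Some RNA sensors, for example, rely on cells destroying a fluorescent protein whenever its target RNA is missing. With too strong a promoter, the protein builds up regardless, probably by outrunning degradation, and negative cells resemble positive ones.

Similarly, overexpressed TRPM6/TRPM7 ion channels reportedly keep conducting in the presence of magnesium-ATP, whereas native channels in mouse trophoblast stem cells lose much of their current. The explanation remains open, so these cases share a pattern without necessarily sharing a mechanism.

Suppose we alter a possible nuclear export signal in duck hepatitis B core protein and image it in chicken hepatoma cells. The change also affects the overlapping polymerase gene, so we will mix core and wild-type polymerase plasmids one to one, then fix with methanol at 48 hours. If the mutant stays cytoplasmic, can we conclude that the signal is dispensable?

| Case | Plentiful component | What may be hidden |
|---|---|---|
| Sensor | Fluorescent protein | Dependence on RNA |
| Channel | Channel subunits | Sensitivity to magnesium-ATP |
| Duck core | Its partner, polymerase | Nuclear build-up |

With human hepatitis B, extra polymerase tends to keep core cytoplasmic and weaken nuclear phenotypes. This is not established for the duck proteins, but if it applies, a working signal could be dismissed.

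Before concluding anything, borrow the human starting guide of less than one part polymerase plasmid to five of core. Keep core at 1,750 ng and compare 0, 60, 125 and 250 ng of helper at constant total DNA. If polymerase is masking a shift, nuclear staining should rise as its dose falls. Measure wild type's location with matched dose, time and antibody, since it may be partly nuclear itself, and check by blotting that both cores are similarly abundant.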